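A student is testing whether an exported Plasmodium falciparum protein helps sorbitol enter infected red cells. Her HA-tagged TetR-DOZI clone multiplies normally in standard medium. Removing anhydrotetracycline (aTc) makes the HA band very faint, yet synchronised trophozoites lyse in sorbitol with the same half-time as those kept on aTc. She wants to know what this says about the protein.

**1. Which measurement does she need next, and why?**

She needs lysis half-times for the unmodified parent, run beside her clone at the same stage, with and without aTc. Tagging or incomplete rescue by aTc could have slowed transport in both her cultures. Normal multiplication in rich medium cannot exclude this, and an HA blot cannot compare protein levels with an untagged parent.

**2. Suppose both cultures take three times as long to lyse as the parent, which is unaffected by aTc. How much activity remains?**

Take activity as 1/half-time. The baseline ratio B, clone over parent with both on aTc, is 1/3. The withdrawal ratio W, clone off aTc over clone on aTc, is 1. Thus B × W, or one third of normal activity, remains. W alone would have concealed a two-thirds loss.

**3. What could she then conclude?**

Her clone is defective, and additional depletion changes nothing detectable. The cause is still open. She should examine independent clones, a tag-only control and an aTc titration, then test the protein's contribution with a knockout.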